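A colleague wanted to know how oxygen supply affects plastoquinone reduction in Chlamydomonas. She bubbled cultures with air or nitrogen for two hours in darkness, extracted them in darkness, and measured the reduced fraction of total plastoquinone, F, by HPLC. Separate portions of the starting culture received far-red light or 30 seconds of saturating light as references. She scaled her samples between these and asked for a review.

Her scaling is appropriate. The brief reference can be exceeded when Chlamydomonas spends minutes in the light, probably because plastoquinol exchanges with stored plastoquinone. Her treatments and extractions took place in darkness, so that concern does not apply. Dark aerated cells should lie near the oxidized reference, and dark anoxic cells near the reduced one. She should go ahead with 100 × (F − F_ox)/(F_red − F_ox), using the far-red value as F_ox and the saturating-light value as F_red, and report it with F, both references and the propagated uncertainty.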